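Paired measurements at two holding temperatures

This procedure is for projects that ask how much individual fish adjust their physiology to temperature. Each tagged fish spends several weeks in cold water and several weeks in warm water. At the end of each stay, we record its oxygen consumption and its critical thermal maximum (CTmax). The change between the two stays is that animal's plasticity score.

1. To compare individuals, schedule cold first. Warm housing and testing can leave CTmax about 1°C higher, and metabolism lower, after a month of cold. Cold history appears not to linger.
2. If both orders are required, allow six to eight weeks after cooling. Averaging the orders merely halves a one-way bias.
3. Estimate the order difference at each temperature, with confidence intervals. A gap confined to the cold suggests carryover.
4. Keep constant-temperature controls to reveal time and retesting effects, because these precautions are untested and rest on one species.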